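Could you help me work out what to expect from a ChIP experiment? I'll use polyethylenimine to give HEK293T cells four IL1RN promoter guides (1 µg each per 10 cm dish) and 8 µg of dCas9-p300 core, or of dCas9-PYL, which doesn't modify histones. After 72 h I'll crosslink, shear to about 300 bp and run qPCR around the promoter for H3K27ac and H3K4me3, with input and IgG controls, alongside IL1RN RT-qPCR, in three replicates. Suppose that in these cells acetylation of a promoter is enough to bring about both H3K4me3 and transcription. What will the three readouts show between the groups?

Let's start with what each measurement responds to. ChIP-qPCR reports the fraction of promoter fragments recovered with a given mark, averaged over the dish, and RT-qPCR reports accumulated IL1RN RNA. IL1RN is nearly silent in HEK293T cells, so we start from a low baseline. Untransfected cells dilute any gain, but PEI usually reaches most of these cells, and 72 hours is ample.

Could we get the same signals without recruitment? Overexpressed p300 core is active and can acetylate chromatin away from its targets, which dCas9-PYL doesn't control for. To explain the result, though, that scattered activity would have to switch on this particular silent promoter about as well as enzyme held there by four guides. It is much likelier to add a small background. A dish with dCas9-p300 and non-targeting guides would measure that contribution, but we wouldn't expect it to change the direction of the comparison.

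Could anything hide the gain? Bound dCas9 and active transcription can displace nucleosomes, leaving less histone to precipitate. However, both groups have dCas9 bound, and with 300 bp fragments and amplicons around the promoter, we also sample the flanking nucleosomes. We might see a local dip, but hardly lose the whole signal.

Now imagine acetylation weren't sufficient. We would see H3K27ac rise while H3K4me3, mRNA or both stayed near control levels, so the readouts can distinguish that outcome.

Under your supposition, we expect all three to be higher with dCas9-p300 than with dCas9-PYL. H3K27ac should rise around the guide sites, and H3K4me3 should rise most clearly near and just downstream of the transcription start site. As rough estimates, the marks should increase severalfold and the mRNA by tens of times or more, with that ratio sensitive to its tiny baseline. The PYL group should stay near baseline, and IgG recovery should be low in both.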